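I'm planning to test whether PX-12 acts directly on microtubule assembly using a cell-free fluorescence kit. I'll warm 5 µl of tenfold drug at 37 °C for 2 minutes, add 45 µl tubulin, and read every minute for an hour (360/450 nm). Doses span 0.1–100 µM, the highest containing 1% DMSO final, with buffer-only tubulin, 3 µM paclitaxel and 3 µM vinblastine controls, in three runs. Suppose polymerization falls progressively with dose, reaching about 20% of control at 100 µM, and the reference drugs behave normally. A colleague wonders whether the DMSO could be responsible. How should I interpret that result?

Let's follow the tubulin into the well. It arrives cold, meets a small warm drop of drug, and begins to nucleate and elongate as it approaches 37 °C. The drop starts at up to 10% DMSO, but is diluted tenfold as the tubulin arrives, and two minutes of prewarming changes little. For the rest of the hour, the protein sees at most 1% DMSO.

Could that remove 80% of the signal? The buffer-only control doesn't match the solvent, and DMSO may rise along with dose, so the question is fair. However, 1% is within the range these assays normally tolerate, and DMSO at higher concentrations promotes tubulin assembly. We would need a large effect in the opposite direction to its usual one, so solvent is a very unlikely explanation.

What does the tubulin experience from PX-12? It meets a reactive disulfide, and each dimer carries about 20 cysteines, some of which are important for assembly. At a typical 2 mg/ml we have roughly 20 µM dimer, so 100 µM drug offers about five molecules per dimer. That is enough for substantial inhibition by thiol modification, whereas the lowest doses could modify only a small fraction.

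We should also ask whether the dye could be dimmed while microtubules form normally. PX-12 is a small imidazole disulfide with no strong chromophore at 360 or 450 nm, so a fivefold optical loss is implausible.

We can therefore read the result as direct, dose-dependent inhibition of tubulin polymerization by PX-12 in vitro, by about 80% at 100 µM, with the reference drugs confirming that the assay responds properly. A 1% DMSO well would tidy up the exact percentage, but should not change the conclusion. Cysteine modification is the likely mechanism, although this experiment does not establish it or show that the same thing happens at cellular doses.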